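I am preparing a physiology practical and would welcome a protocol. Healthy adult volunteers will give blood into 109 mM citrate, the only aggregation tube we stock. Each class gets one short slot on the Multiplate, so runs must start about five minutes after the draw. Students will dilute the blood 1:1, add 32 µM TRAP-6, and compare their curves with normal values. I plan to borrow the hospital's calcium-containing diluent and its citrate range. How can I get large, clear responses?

Use plain saline for these runs, and make your own range. The hospital's recipe suits citrated blood that has stood for 30 to 120 minutes, when 3 mM CaCl₂ adds about 20 units. At five minutes it does the opposite, giving about 20 units less TRAP aggregation than plain saline. Your students would see responses about 30% below the rested value and might think healthy volunteers were abnormal.

1. Confirm the effect before term starts, since some of it could come from how the earliest run is handled, such as diluent temperature or loading order. Draw one citrate tube from each of five or six donors and split it. Run TRAP at five and 30 minutes in 154 mM NaCl, both with and without 3 mM CaCl₂. Warm the diluents equally and swap channels between donors.

2. If calcium gives more at both times, keep calcium. If saline gives more only at five minutes, adopt saline for the class.

3. For each class run, note the draw time, dilute the blood 1:1 in the warmed diluent, and add TRAP-6 to 32 µM at the same five-minute timing. Keep that timing tight, because it is unclear how the diluents compare between five and 30 minutes.

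4. Collect normal values from healthy adults using exactly that procedure. Even with plain saline, the hospital's calcium range does not apply.

5. Revisit the protocol if your constraints ease. If blood can be drawn 30 to 120 minutes before the slot, return to calcium. If you can order hirudin tubes, use them with plain saline. Early citrate readings in saline are still about 15% below hirudin, so you would need new normal values, plus an EDTA tube for any counts because hirudin promotes clumping.

With your present tubes and timetable, plan on plain 154 mM NaCl and a five-minute class range, unless your check favors calcium.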